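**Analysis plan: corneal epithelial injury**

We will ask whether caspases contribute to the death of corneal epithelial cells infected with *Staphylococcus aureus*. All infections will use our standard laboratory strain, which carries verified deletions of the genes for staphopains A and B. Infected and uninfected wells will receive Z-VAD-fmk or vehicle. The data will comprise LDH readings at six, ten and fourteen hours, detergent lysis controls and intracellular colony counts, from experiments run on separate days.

LDH accumulates in the medium as cells rupture, so each reading combines background leakage with lysis caused by infection. An inhibitor can lower it by acting on either organism. Z-VAD-fmk inhibits staphopain A, which promotes apoptosis-like epithelial death, and protection against strains that make this enzyme is therefore ambiguous even when colony counts match. Our strain lacks both of its secreted cysteine proteases. That explanation cannot apply, and we will use the standard drug and vehicle comparison without enzyme titrations or additional strains.

1. We will confirm that the readings, including the detergent controls, fall within the linear range of the assay. We will also check uninfected wells for toxicity from the drug alone.
2. We will average technical replicates within each condition, time and day. Each independent experiment will count as one replicate.
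3. We will subtract uninfected drug values from infected drug values, and do the same for vehicle, at every time point.
4. We will calculate protection as 1 − (corrected drug LDH / corrected vehicle LDH). Where infected vehicle wells barely exceed background, the ratio is unstable and we will give only the corrected readings.
5. We will treat ten hours as the primary time point, showing each experiment's protection with the mean and its 95% confidence interval. The other times will be descriptive.
6. We will compare colony counts taken before appreciable lysis, to check that drug and vehicle wells carried similar bacterial loads.
7. We will interpret reproducible protection at similar loads as support for caspase involvement, stating the usual limitation that host cathepsins and calpains can also be inhibited. A claim that a particular caspase is required would need its knockout. A lack of protection will not exclude caspase activity, since inhibited cells may die by another route.

The report will state the strain's genotype, the drug concentration and the sampling time beside each estimate.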